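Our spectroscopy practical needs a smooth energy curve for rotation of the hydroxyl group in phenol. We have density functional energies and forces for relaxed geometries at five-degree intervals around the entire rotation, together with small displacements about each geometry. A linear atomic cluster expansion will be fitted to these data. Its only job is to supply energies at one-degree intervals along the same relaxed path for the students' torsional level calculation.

1. Compare the requested geometries with the training set before choosing an energy zero. When a body-ordered linear model must predict unsampled barriers or stretches, subtracting the mean can produce false energy drops, so its one-body terms should be fixed to isolated-atom energies. Here the data span the whole rotation, barrier tops included, and every prediction lies between close neighbors.

2. Subtract the mean training energy as usual, and record it. This is pure interpolation, for which centering is reasonable and may give slightly smaller errors. Separate atomic calculations are unnecessary.

3. Fit energies and forces together, because the forces constrain the slope between grid points.

4. Select the regularization strength by validation error. Hold out scattered angles along with their displaced copies, so that near duplicates do not flatter the score.

5. Refit on all the data, evaluate the fine grid and add the mean back. Overlay the computed points to confirm that the curve passes smoothly through them.

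6. Label the model as intended for this path only, since other uses could take it beyond its data.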